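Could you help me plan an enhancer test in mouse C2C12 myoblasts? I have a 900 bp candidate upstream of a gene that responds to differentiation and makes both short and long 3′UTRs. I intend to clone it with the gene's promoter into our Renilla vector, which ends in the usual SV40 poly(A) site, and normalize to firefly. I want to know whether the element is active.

Add a second pair of plasmids, because that vector could hide an active element. In human MCF7 cells, with the PTEN or NUDT21 promoter, an enhancer can raise output from a weak proximal polyadenylation site (PAS) while SV40 output stays flat or falls. Better processing at the weak site is the likely reason. The effect isn't established in myoblasts, so check for it.

Build the native promoter with and without your candidate, each ending in either SV40 or the gene's proximal PAS. For the latter, remove SV40 entirely and include about 100 bp around the new site. Transfect equimolar amounts with firefly and read at 24 hours.

Calculate the normalized enhancer fold change for each ending, then divide proximal by SV40. A ratio within replicate scatter of one means SV40 suffices under these conditions. A higher ratio reveals a hidden effect, though not its cause.

Whatever you see, perturb the genomic element and measure both isoforms and total mRNA, before and after differentiation. Withhold the label "inactive" until both experiments are done.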